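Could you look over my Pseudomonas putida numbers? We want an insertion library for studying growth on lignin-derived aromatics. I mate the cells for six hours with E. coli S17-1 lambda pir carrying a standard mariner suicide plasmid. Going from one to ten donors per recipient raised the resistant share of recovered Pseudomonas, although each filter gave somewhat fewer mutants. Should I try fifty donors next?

A rising share with a falling count arises when the recipient population shrinks. Your plasmid lacks entry exclusion, so the donor's RP4 machinery can engage each recipient repeatedly and kill it. Fifty donors could deepen that loss while the percentage still looks good.

Put the RP4 exclusion gene trbK inside the transposon, with a promoter and ribosome-binding site that work in Pseudomonas. Recipients can then limit further mating once the DNA arrives. Remove or methylate restriction sites and avoid any CRISPR targets, since destroyed DNA gives no protection.

Test both plasmids at 1:1, 10:1 and 50:1 in triplicate, fixing recipient input and time. Counterselect donors, count mutants per filter, and divide total viable recipients by those on a donor-free filter. Survival that drops with donor excess and recovers with trbK indicates lethal zygosis. Protection is uncertain in your host and untested at 50:1, so use fewer donors or shorter matings if losses remain.

Choose the condition giving the most mutants, and confirm it by counting unique insertions. Retained trbK may affect fitness, so also try backbone placement, which is unproven.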